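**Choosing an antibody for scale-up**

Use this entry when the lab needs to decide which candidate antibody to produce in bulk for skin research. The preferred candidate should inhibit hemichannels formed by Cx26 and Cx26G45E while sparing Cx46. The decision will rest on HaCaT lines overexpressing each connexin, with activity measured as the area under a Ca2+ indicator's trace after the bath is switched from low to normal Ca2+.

1. **Prepare the equilibration buffer with 60 µM Ca2+.** This choice matters most. In the Cx26 line, add-back from 60 µM produces a spike within 20 seconds and a broad wave peaking at 2–3 minutes. Dropping to 20 µM to encourage opening removes the wave and much of the area, so a good antibody could be discarded for showing little effect. Although 60 µM is not a proven optimum, it detects inhibition in all three lines.

2. **Set up replicate cultures with each candidate, with vehicle and with a validated hemichannel blocker.** Each line needs its own controls to show how much inhibition can be detected.

3. **Equilibrate the indicator-loaded cells for 15 minutes at room temperature, then record a baseline.** Consistent timing keeps the dishes comparable.

4. **Deliver 2 µL of 1 M CaCl2 into 1 mL, beside the imaged field.** This gives 2 mM. The wave requires more than about 0.5 mM.

5. **Record for ten minutes.** Stopping after the spike would leave out the wave.

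6. **Inspect the traces before integrating them.** Inhibitors can push Cx46 traces below baseline, which makes the area unusable. Do not score such a candidate as sparing Cx46; assess it by patch clamp.

7. **Validate any lower starting level separately.** The loss at 20 µM is established for Cx26, and the other lines cannot be assumed to escape it. Compare 20 and 60 µM in replicates, with and without blocker. Go lower only if the wave remains and the control gap is clear and undiminished. If neither level gives a wave and a clear gap, check expression and try a higher start.

8. **Select from runs with well-separated controls.** An insensitive run can make any antibody seem to spare a channel. Scale up the candidate that best reduces the Cx26 and Cx26G45E areas while leaving Cx46 near its vehicle control.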